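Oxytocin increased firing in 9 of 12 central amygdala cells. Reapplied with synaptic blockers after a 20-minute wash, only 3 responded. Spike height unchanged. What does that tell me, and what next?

The drop could mean that most responses were synaptically driven, but you can't conclude that yet, because the blockers always came with the second application. My first suspect is oxytocin receptor desensitization, which can outlast a 20-minute wash. If these were whole-cell recordings, dialysis of the signaling pathway could do the same. Stable spike height argues against general deterioration but excludes neither. The three persistent responders are probably directly excited, assuming the block was complete.

The quickest test is to apply oxytocin twice with identical timing and no blockers. A similar drop means repetition or recording time is enough to explain your result. If the second response holds up, the blockers are responsible.

For the main experiment, I'd give one application per slice, interleaving control slices with slices already in blockers for ten minutes. Typical choices are 10 μM NBQX, 50 μM D-AP5 and 100 μM picrotoxin, with one to two minutes of your current oxytocin dose. Similar responses in both groups would support direct excitation, while smaller responses in blockers would support a network contribution. Aim for roughly 15 to 20 cells per group across at least five animals, and compare the change in firing rate, since responder counts throw away information. Cell-attached or perforated patch recording avoids dialysis.

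Before collecting more, check whether the blockers shifted baseline firing in your existing cells. Removing excitation can leave a cell too far below threshold for a direct depolarization to show up as spikes, while removing inhibition can push it toward a ceiling. If you have membrane potential records, look for a subthreshold response in the cells that stopped responding, and match baselines with a little holding current next time.

Log each cell's position too, because oxytocin excites a subset of lateral division neurons that inhibit medial division cells. Oxytocin can also activate vasopressin receptors here, so confirm the effect in fresh slices with the selective agonist TGOT at 0.2 to 0.4 μM.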